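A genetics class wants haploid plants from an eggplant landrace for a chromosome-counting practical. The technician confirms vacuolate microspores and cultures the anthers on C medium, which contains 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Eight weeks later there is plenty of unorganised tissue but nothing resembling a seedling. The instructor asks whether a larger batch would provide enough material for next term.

**1. Is a larger batch the right response?**

Probably not. The stage was right and the tissue is growing, yet it forms callus. In eggplant, the induction medium can decide between callus and embryos, so more anthers under identical conditions will probably do the same. Discarding the landrace would also be premature.

**2. What should the technician try?**

Set up three replicates of 15 staged anthers on C, and three on auxin-free medium made from 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Hold them in darkness at 35 °C for eight days, then at 25 °C under a 16-hour day, subculturing on R medium. Direct embryos can appear within a month. Record them separately from callus, and scale up whichever medium gives more normal embryos per anther.

**3. What remains uncertain?**

The recipe rests on one backcross family, so this landrace may behave differently. Success would support the whole formulation, because salts, sugar, hormones and gel all differ. Regenerants also need flow cytometry, since some may be diploid.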